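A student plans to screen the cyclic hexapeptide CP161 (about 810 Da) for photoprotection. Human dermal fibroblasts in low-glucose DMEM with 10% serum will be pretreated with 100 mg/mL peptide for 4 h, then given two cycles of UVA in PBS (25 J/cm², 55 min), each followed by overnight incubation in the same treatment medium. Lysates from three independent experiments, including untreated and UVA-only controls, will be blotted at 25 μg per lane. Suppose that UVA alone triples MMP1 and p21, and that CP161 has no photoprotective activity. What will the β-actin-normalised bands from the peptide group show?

A blot for MMP1 and p21 reports cellular stress from any source. UVA raises both through reactive oxygen species, but both also respond to other disturbances of stress kinase signalling and growth. Normalising to β-actin corrects for loading, so an inactive peptide will match the UVA-only control only if the treatment is otherwise harmless.

Could the peptide itself stress the cells? At 1 mg/mL, or about 1.2 mM, its osmotic contribution would be negligible. The stated dose, however, is 100 mg/mL, which is a 10% solution and about 123 mM. If it dissolves, it adds roughly 120 mOsm/kg to a medium of about 300, and any counterions add more. The cells face this for four hours and then two overnight periods, with abrupt shifts into and out of isotonic PBS. That is enough to shrink cells, activate p38 and slow growth, and membrane damage is also possible at this concentration. If the peptide does not dissolve, the cells sit under a precipitate at an unknown dose. Neither control shares these conditions.

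The peptide bands therefore cannot be expected simply to match the threefold UVA increase. Surviving, stressed cells may show still more p21 and altered MMP1. If injury is severe, reduced protein synthesis and loss of the most damaged cells could lower both bands, mimicking protection. The direction cannot be predicted confidently, and loading 25 μg per lane would conceal even substantial cell loss.

The student should first check whether 100 μg/mL, about 123 μM, was intended, then establish a soluble, non-toxic dose range and include peptide-only and viability controls. Any high dose also needs an osmotically matched mannitol control. At a well-tolerated dose, an inactive CP161 should leave both proteins at about three times the untreated level.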